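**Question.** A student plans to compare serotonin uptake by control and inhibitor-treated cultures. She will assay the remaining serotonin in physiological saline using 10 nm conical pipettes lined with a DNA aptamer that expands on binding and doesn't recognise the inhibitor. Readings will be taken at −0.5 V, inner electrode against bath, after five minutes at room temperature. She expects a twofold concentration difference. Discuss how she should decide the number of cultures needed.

**Model answer.** Cross-reaction with the drug is a natural concern, but the aptamer is stated not to bind it.

A sample-size calculation assumes that a difference in the quantity of interest becomes a difference in the reading. This needs examining whenever a sensor responds through two linked properties. Under conditions where their contributions are opposed, the calibration slope approaches zero, and the required replication grows enormously however real the underlying difference is.

The linked properties here are the layer's charge density and, probably, its permeability to ions. At negative bias, the high-current branch, expansion reduces current by diluting charge but is thought to increase it by easing diffusion. Little net change remains. A pilot at −0.5 V would suggest either that an impractical number of cultures is needed or that the inhibitor does nothing.

She should first transfer the measurement to the low-current branch, near +0.5 V, where both consequences of expansion raise the current. After confirming the branches with full sweeps, she should calibrate the fractional increase and dilute samples into the responsive range, which may end well below the aptamer's solution dissociation constant. Inhibited cultures should leave more serotonin and so give the larger rise.

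A pilot can then supply the between-culture standard deviation, s, and the calibration can supply the expected signal difference, d. About 16(s/d)² cultures per group gives 80% power at the two-sided 5% level, with both s and d determined at +0.5 V.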